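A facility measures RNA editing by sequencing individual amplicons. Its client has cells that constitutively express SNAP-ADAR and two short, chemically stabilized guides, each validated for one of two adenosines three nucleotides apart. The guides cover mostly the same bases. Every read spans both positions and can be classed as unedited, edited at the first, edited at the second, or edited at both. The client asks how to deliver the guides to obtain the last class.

A read records the edits a transcript accumulated during its life. A doubly edited read therefore does not require that both guides were ever bound together.

Suppose the first guide edits available transcripts at rate k, and transcripts are replaced at rate d. In a simple steady state, editing balances replacement, so k(1−p) = dp and the yield is p = k/(k+d).

If the second guide blocks the site for a fraction f of the time, the yield becomes p′ = k(1−f)/[k(1−f)+d].

Staggering or designing a dual-site guide seems necessary if one assumes that f is near one. Yet chemical stability describes how long a guide survives, and does not establish occupancy. Short SNAP-ADAR guides appear to edit and leave. If the site is mostly vacant, f is small and p′ is close to p. The same holds for the second yield, q. This leads to the following procedure.

1. Co-transfect the existing guides in one mix at their validated doses, for example 2 pmol each in 150 µL for 50,000 cells.
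2. Separately, pair each with a non-overlapping, enzyme-recruiting guide at the same total dose. Any partner can lower k by using up enzyme, whereas only an overlapping partner contributes to f.
3. Sequester residual guides with complementary DNA, reverse-transcribe, amplify and sequence.
4. Calculate G/(A+G) from read counts at each position. Titrate the dose if every partner lowers the yield. Try staggering or redesign only if the loss is specific to the overlapping pair.
5. Divide the doubly edited reads by all reads. This fraction lies between max(0, p+q−1) and min(p, q), using the mixture's yields, and equals pq under independence.

Brief binding is an inference from limited evidence, which makes step 2 necessary. Do not assume a small f for long encoded guides, much tighter-binding chemistries or recruitment of endogenous ADAR.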